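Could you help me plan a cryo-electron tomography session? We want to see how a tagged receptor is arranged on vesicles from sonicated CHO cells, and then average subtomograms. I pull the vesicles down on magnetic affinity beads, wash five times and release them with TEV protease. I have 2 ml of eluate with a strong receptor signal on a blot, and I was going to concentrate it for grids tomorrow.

Put a size-exclusion run between the beads and the grids. Affinity-purified vesicles can still give poor contrast, probably because free proteins, protease and small debris fill the surrounding ice. Your low-dose tilt images have little signal to spare, and a concentrator will keep any contaminant larger than its cutoff.

1. Save a little eluate, and equilibrate a Superose 6 Increase 10/300 in your elution buffer at 4 °C.
2. Take the rest down to 0.5 ml with a 100 kDa filter, clarify at 10,000g for 2 minutes, and inject it.
3. Keep the void peak, usually at 8.5–9 ml. The vesicles need not separate from one another, because the gain comes from leaving smaller material behind. Blot later fractions if much receptor is missing.
4. Reduce the pool to about 30 µl and vitrify straight away, screening supports and blot times.

The evidence is narrow and the losses are uncertain, so freeze the saved eluate at the same vesicle concentration. Compare contrast and spreading in equally thick ice, and drop the column in future only if that sample looks just as good.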